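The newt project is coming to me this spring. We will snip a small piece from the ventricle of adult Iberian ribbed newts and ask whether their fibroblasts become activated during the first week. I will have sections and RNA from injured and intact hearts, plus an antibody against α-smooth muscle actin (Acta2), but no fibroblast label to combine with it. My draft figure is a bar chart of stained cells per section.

A quick chart could call responding fibroblasts inactive, or credit them with other cells' staining. In resected adult zebrafish hearts, fibroblasts respond without detectable Acta2 induction, and the Acta2-positive cells gained when the inhibitor GM6001 blocks regeneration lack the fibroblast reporter. Newts may differ, but if they behave similarly, my bars would mislead.

I need a fibroblast co-stain to find out. Until I have one, I will exclude vessels and report "Acta2+ cells of undetermined identity". To judge activation, I will isolate fibroblasts with the outer heart layer and compare periostin and fibronectin RNA, both activation markers, between injured and intact animals.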